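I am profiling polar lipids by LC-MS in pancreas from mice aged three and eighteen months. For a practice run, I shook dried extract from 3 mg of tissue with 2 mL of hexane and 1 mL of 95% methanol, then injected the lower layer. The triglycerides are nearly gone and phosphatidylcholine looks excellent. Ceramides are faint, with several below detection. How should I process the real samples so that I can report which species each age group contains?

A quick report would call those ceramides scarce or absent, when your cleanup probably sent much of them into the hexane. Ceramides partition like cholesterol, so strong phosphatidylcholine peaks say nothing about their recovery. Compared with dry methanol, 5% water costs over half their signal, whereas 2% costs roughly a quarter and still removes most of the fat. Do not count on short chains escaping.

The important change is to prepare your methanol with exactly 2% water by volume. Spike the tissue with deuterated ceramide and standards for the other classes before extracting. Keep your solvent volumes, vortex for three 30-second bursts, and spin for five minutes. Evaporate the bottom phase under nitrogen at 30°C and run it more concentrated than you could run crude extract.

Since the supporting evidence is modest, first try a pool at 0%, 2% and 5% water in triplicate. Calculate the retained share as M/(M + H), using methanol and hexane amounts corrected for dilution and response. Settle on the driest mixture with acceptable triglyceride carryover.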